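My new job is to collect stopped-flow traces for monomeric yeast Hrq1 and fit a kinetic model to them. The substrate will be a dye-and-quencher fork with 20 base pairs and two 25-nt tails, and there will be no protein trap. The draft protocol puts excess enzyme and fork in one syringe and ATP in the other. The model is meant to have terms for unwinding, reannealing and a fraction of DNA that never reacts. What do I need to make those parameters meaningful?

The amplitude worries me most. With this fork, Hrq1 preloaded on DNA levels off at about half the yield it reaches after preincubation with ATP. A fit to the draft protocol alone would absorb that shortfall into reannealing or unreactive DNA. It could look excellent while blaming the substrate for something that depends on how I filled the syringes.

1. I will prepare two arrangements from one enzyme batch. In one, Hrq1 waits with ATP and MgCl2 and is shot against fork. In the other, it waits with fork and MgCl2 and is shot against ATP.
2. Both will get 5 min at 37 °C. Syringe contents keep ageing between shots, so I will match the shot times too.
3. I will aim for 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork in the cell. With equal-volume mixing, anything present in only one syringe goes in at double strength.
4. I will convert fluorescence to fraction unwound as (F − F0)/(Fmax − F0), where F0 comes from intact fork and Fmax from a fully separated control. Scaling each trace to its own endpoint would erase the very difference I need to see.
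5. I will record through to the plateau and compare amplitudes before fitting. I expect ATP first to be higher, though short of complete. If it is no higher, I will stay with the draft and test for reannealing, dead enzyme and exhausted ATP.
6. I will include DNA binding in the ATP-first model, since enzyme and fork only meet at the shot. Any rate for already bound enzyme will need a separate, preloaded single-turnover experiment.
7. I will let the amplitudes differ between orders without naming an activation step, because activation is only one candidate explanation.

I will book instrument time for both arrangements and, once the gain is confirmed, fit the multiple-turnover model to the ATP-first traces, with the order stated beside each plateau.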